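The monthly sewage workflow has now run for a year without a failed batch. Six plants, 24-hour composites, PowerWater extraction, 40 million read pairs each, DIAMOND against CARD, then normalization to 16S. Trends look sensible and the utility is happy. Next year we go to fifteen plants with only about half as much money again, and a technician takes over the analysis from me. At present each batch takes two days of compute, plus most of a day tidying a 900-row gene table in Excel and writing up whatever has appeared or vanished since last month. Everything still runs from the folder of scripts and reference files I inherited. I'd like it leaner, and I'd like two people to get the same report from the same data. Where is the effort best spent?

Spend it on replacing the Excel day with a scripted report, since that is where two people diverge. Put everything in Snakemake under Git, with a container and a frozen, checksummed CARD release. Check the inherited release's age, and if you update, rerun last year. Align its references within families once and merge shortened duplicates into their full-length allele, or one gene can fill several rows (in v3.1.4, OXA-33 and OXA-140 are partial copies of OXA-4).

Report drug classes, gene families and a short clinical watchlist. Many monthly appearances and disappearances are probably sampling noise, so require, say, ten reads in two consecutive months, with watchlist hits reviewed immediately.

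Your budget per sample falls to 60%, so subsample old data to 15 and 20 million pairs. If trends hold, sequence less, which also cuts compute, and cover rare priority genes by qPCR. Get quotes, because library costs won't shrink.

Before handover, have the technician reproduce one month's report unaided.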